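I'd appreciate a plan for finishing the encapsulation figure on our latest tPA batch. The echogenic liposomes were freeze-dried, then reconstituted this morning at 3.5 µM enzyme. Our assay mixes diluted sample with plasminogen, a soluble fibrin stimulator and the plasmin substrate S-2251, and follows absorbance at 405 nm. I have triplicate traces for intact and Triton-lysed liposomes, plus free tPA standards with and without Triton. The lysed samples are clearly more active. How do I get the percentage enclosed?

Your intact-versus-lysed comparison is suitable. It becomes misleading when tPA is measured directly with a small peptide, which can reach enclosed enzyme in freeze-dried echogenic liposomes. In that setting, you would measure the activity protected from excess PAI-1. Your tPA has to act on plasminogen, however, and that protein is kept away from the enclosed pool. Intact samples therefore report accessible enzyme, and lysed samples report the total.

1. Confirm that the paired samples came from the same suspension and had equal final volumes. Five minutes in 0.5% Triton X-100 at room temperature is a suitable lysis treatment.
2. Subtract the matching reagent blanks, containing everything except tPA, from the traces.
3. Plot early absorbance against time squared and take the slope. Plasmin accumulates during a coupled assay, so the raw traces normally curve upward.
4. Convert intact slopes to active tPA using the detergent-free standards. Convert lysed slopes using standards with the same final Triton concentration. This matching matters most, because any effect of detergent on the assay would otherwise be counted as a change in encapsulation.
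5. Keep readings within the standard range, multiply by their dilution factors, and check that two dilutions give the same concentration.
6. Calculate **percent enclosed = 100 × (lysed − intact)/lysed**, using those concentrations.
7. Report the mean and spread of your triplicates, and name the assay used.

Labs have had mixed results on how readily substrates reach tPA in these particles, so make one quick check on your own material. Run intact and lysed wells without plasminogen. They should stay close to the blank, confirming that direct cleavage of S-2251 contributes little.

Describe the result as the percentage of active tPA shielded from plasminogen until lysis. It excludes inactive enzyme and does not establish exactly where in the particle the shielded enzyme sits. With that description, you can go ahead and use the traces you already have.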